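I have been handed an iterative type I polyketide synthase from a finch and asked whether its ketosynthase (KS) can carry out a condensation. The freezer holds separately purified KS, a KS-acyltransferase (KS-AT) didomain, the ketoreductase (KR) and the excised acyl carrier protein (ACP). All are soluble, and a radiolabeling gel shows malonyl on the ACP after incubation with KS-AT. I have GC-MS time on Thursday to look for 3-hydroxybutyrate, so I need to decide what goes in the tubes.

A quick run with just these proteins could make me call a working KS dead. An excised ACP can accept malonyl normally yet give no detectable product with its own KS, and changing linkers, time or temperature may not help. I will therefore run *E. coli* holo-ACP beside it from the start. That type II carrier evolved to find separate partners, although this explanation for its success is unproven.

1. I will check phosphopantetheinylation by mass spectrometry and match the carriers' holo concentrations.
2. I will verify KS priming and loading of both carriers, with a no-AT control for self-malonylation. If necessary, I will make acetyl-ACP and malonyl-ACP from apo-ACP, the matching acyl-CoA and Sfp.
3. Each 50 µL reaction gets 100 µM ACP, 5 µM KS-AT, 5 µM KR, 50 µM each of acetyl-CoA and malonyl-CoA, and 4 mM NADPH. The buffer is 50 mM phosphate, pH 7.5, with 1 mM DTT and 10% glycerol.
4. After three hours at room temperature, I will release product with 0.35 M KOH at 65 °C for 20 minutes.
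5. I will acidify, extract with ethyl acetate, dry, silylate and compare with a 3-hydroxybutyrate standard by GC-MS.
6. Omitting KS-AT or adding cerulenin should suppress the peak. A KS cysteine-to-alanine mutant will control for host synthases.

If only the bacterial carrier gives product, the KS is competent and our excised ACP is implicated. That establishes one condensation, without telling me the native rate or final product. The precedent is a single bird enzyme, so even for a finch my paired tubes must decide.

Two blanks would settle nothing. I would then check that the KR reduces each acetoacetyl-ACP, consider a construct with the ACP tethered, and try the intact synthase, because the KS fragment could itself be at fault.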